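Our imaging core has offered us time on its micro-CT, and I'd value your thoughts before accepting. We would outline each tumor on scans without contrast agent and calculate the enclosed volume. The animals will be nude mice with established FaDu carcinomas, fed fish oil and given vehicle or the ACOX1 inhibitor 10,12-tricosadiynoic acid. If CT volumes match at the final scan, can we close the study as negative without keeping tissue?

Keep the tissue. In your model on fish oil, this inhibitor reduces non-necrotic cancer cells in sections with no detectable change in caliper size. Whether CT would do better is an open question. It might if caliper noise is to blame, but if fluid and dead tissue preserve bulk, your outlines will include them too.

Use the final scan as your harvest date. Weigh each tumor, open it, drain it and weigh it again to estimate its free fluid. Fix it and stain one whole section with hematoxylin and eosin. Have a blinded reader score cancer cell density and viable fraction, meaning viable cancer area divided by all tissue area, with necrosis included and tears left out.

Recut if a group difference follows tearing. If it remains in intact sections, confirm it by counting non-necrotic cells stained for the carcinoma marker pan-keratin at several depths.

When fluid, density and viable fraction are alike between groups, let CT volume stand as your endpoint. When they differ, publish viable cancer content next to it.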